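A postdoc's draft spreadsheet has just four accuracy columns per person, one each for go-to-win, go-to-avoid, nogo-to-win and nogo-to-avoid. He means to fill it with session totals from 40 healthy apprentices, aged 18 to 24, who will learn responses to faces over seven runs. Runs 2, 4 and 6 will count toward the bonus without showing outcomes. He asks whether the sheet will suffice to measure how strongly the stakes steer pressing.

Three of those runs give no feedback, and the sheet has nowhere to record that. In healthy young adults learning face cues, Pavlovian bias, meaning pressing for wins and withholding for losses, is roughly 40% greater in such runs than in the intervening feedback runs. Total accuracy is actually a little better, so nothing in his totals would look wrong.

He needs a row for every person and run, a feedback column, and the formula (go-to-win − go-to-avoid) + (nogo-to-avoid − nogo-to-win). He should average by run type and chart the four accuracies, because fewer presses to loss faces raise the score through both more errors and more successes.

How much the unlearned opening trials contribute is unresolved. He should therefore exclude run 1 and set runs 4 and 6 against their neighbors' means, in percent and in log odds with 0.5 added to correct and error counts. If both gaps shrink to nothing with tight intervals, he can try modeling early learning and pooling the rest. In every other case, he should report one bias estimate for each run type.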